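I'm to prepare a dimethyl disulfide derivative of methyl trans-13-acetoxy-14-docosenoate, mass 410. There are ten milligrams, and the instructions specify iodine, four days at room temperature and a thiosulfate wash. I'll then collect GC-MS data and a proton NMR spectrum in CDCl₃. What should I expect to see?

My instinct is to draw simple addition, but there's a detachable group right beside the reacting site. Reagents can disturb such weak points, so that what gets measured has a different structure from the one intended. I remember that tagging proteins joined by sulfur bridges can leave separate tagged subunits, probably because the tagging breaks the link.

My weak point is the allylic acetate. The adduct at 504 will be scarce at best, and I could mistake surviving olefinic signals for unreacted ester.

These acetates mainly swap acetate for SMe, giving two isomeric alkenes even after four days. Normal addition predominates with the free alcohol, and even that adduct gives way to thioethers on acid hydrolysis. So I'll look for roughly 60% at mass 398, and just a quarter as tris(methylthio) products at 492. I'll scan across the main peak for both isomers, then confirm olefinic signals near 5.17 and 5.40 ppm and SMe near 1.97.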